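## Skip the neutralization

Neutralizing PuraMatrix, an acidic self-assembling peptide, with NaOH before adding rat mesenchymal stromal cells (MSCs) increases cell death within ten minutes in vitro. Use it unneutralized. At 0.8–1.0% peptide the mixture sits at pH 4–5, yet cells survive for an hour as well as they do in saline.

NaOH produces compact aggregates, which may be what kills the cells. Pockets of unmixed base or shear from pipetting into set gel could also be responsible.

## Survival does not guarantee retention

Gel that is neutralized, sonicated and centrifuged keeps cells alive at ten minutes and clings to a tilted plate, but almost disappears from a beating rat heart within an hour. Acidic gel stays put. Expect it to retain nearly all the cells at one hour, against about a third after injection into heart muscle.

The acidic and neutral gels are not a like-for-like comparison, because the base, salts, processing and cell source can all contribute. Sonication alone may not explain the better survival, and fragmentation rather than pH may explain the loss from the heart.

## Prepare the coating

Weak gels run, while 1.2% peptide or more reduces viability within ten minutes. This recipe makes 80 µL at 0.8%, enough for one rat heart.

1. Sonicate 2.5% stock, still acidic, to lower its viscosity.
2. Take 26 µL (final volume × target concentration ÷ stock concentration).
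3. Add 14 µL of 57% (w/v) sucrose, giving 10% in the final 80 µL.
4. Suspend about one million cells in 40 µL Hanks' balanced salt solution (HBSS).
5. With the heart exposed, gently pipette the two together. The salt starts gelation.
6. Spread the mixture drop by drop over the target area.

A 1% stock cannot reach 0.8% by equal mixing, so obtain 2.5% stock.

## How far this holds

The harm from NaOH applies to rat fetal membrane MSCs; do not assume other cells are spared. The concentration window holds in vitro for those cells, rat marrow MSCs and human amnion MSCs, and both rat types work for coating rat hearts. The sonicated neutral gel remains an option for brief work in a dish.

If you change the cell type, formulation or organ, or hold the mixture beyond an hour, compare dead-cell staining against saline at ten minutes and at your longest holding time, using at least an hour. Then confirm that labeled cells remain on the living tissue after an hour, because bench adhesion can mislead.

By default, mix unneutralized peptide in sucrose with cells in HBSS to 0.8–1.0%, and apply it promptly.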